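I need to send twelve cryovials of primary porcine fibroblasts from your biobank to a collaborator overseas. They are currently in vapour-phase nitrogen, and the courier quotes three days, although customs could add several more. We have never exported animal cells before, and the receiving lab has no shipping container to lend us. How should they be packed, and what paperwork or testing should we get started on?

Rent a liquid nitrogen dry shipper from a specialist cryogenic courier, with a temperature logger and at least ten days of hold time, preferably fourteen. Start the import permit first, since porcine material is tightly controlled and approval can take weeks or months.

1. Ask the recipient to obtain their veterinary authority's written import conditions, which determine the tests and any official export health certificate.
2. Gather donor origin and health records, passage history, and serum and trypsin certificates. Declare any genetic modification, and arrange a material transfer agreement permitting onward transfer.
3. Test a sister vial for mycoplasma and sterility. Confirm accepted laboratories before ordering virus tests, which may include African and classical swine fever, foot-and-mouth disease and PRRS.
4. Agree the classification with the courier. Healthy cells are usually exempt from infectious substance rules, while suspected infectious material generally needs UN3373. Prepare a customs invoice and vial list.
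5. Charge the shipper for 24 hours, pour off all free nitrogen, and load the vials cold in cryogenic secondary packaging with absorbent.
6. Dispatch on a Monday, after a customs broker has checked the documents.

Dry ice is a cheaper fallback, but needs UN1845 labelling and guaranteed replenishment during holds. If the cells are irreplaceable, send six vials with thawing instructions and hold the rest until those have grown.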